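In regeneration experiments that need complete removal of larval zebrafish acinar cells, treating too early leaves survivors. With drug-activated caspase-8 under the ela3l promoter, treatment at 5–7 days post fertilization (dpf) spares roughly a twentieth of the tissue, and proliferating acinar cells soon return. The same treatment at 7–9 dpf leaves virtually none, and very few proliferating acinar cells appear until about six days after washout. An early start therefore leaves you unable to tell whether regrowth comes from survivors or progenitors.

The tissue is still proliferating rapidly at 5–7 dpf, so immature cells probably escape by switching on the transgene after washout. Alternatively, older larvae may take up more drug or carry more caspase-8 per cell.

Early treatment is fine when a small remnant is acceptable, as when confirming that a line works. It also suffices for measuring bulk recovery eight days after washout, when both schedules reach about a quarter of normal volume.

Judge completeness two to four days after washout, because clearance continues after the drug is gone, and divide reporter volume by that of age-matched controls. Debris can resemble survivors. Fluorescent protein can also clump, so a nuclear reporter helps with counting. Expect some ela3l mRNA to remain even when imaging shows virtually complete loss. One way to follow recovery is to sample 0, 2, 4, 6 and 8 days after washout, giving EdU for the preceding 48 hours.

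Even late treatment spares a handful of ptf1a-positive, ela3l-negative cells in the pancreatic head, which a ptf1a reporter reveals. They are the likely source of recovery, but rare surviving acinar cells could also contribute, so assigning the source requires lineage tracing.

For other tissues, promoters or ablation systems, the benefit of waiting for developmental proliferation to fall is not established. Split one clutch into early treatment, late treatment and vehicle controls, and compare the remnants after clearance. Use the earliest window that clears enough tissue. If neither does, test a later start alongside a higher dose or longer exposure. More drug and more time both deepen caspase-8 acinar ablation from a 5 dpf start.

For virtually complete acinar ablation with ela3l-driven caspase-8, apply 5 µM AP20187 at 7 dpf and wash it out at 9 dpf.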